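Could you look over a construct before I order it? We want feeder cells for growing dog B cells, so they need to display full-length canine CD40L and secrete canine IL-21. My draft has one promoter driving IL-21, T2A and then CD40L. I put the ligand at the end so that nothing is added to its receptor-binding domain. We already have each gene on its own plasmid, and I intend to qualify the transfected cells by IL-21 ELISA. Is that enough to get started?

An ELISA alone could pass feeders that display almost no CD40L. CD40L is a type II membrane protein, and placing one after a secreted protein and 2A can nearly abolish surface display while secretion looks normal. That risk can far outweigh leaving about twenty residues on its C-terminus.

Make your default Kozak, full-length CD40L, T2A, IL-21. Keep the ligand's signal anchor, give it no signal peptide, and delete its stop codon. IL-21 keeps its signal peptide and carries the final stop.

The evidence comes from one other pair, 4-1BBL and IL-12, so order your draft too. Transfect each version alongside your two single plasmids combined, matching total DNA mass. At about 48 hours, stain intact cells for CD40L flow cytometry and run the supernatant ELISA. Drop any order that loses either protein.

Then test the feeders on B cells. The remnant may reduce potency, so if growth is weak, blot for uncleaved product, but don't abandon a well-expressed construct on that first co-culture alone.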